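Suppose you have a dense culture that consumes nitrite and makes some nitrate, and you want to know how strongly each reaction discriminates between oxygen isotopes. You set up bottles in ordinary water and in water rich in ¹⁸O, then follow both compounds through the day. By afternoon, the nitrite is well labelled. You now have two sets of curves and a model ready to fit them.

Would you fit them together? That could hide a bias. When nitrite swaps oxygen rapidly with water, estimated isotope effects can follow the label, although real ones cannot. Imperfectly modelled exchange is the suspected reason. So use about four graded waters, three bottles each, and give every bottle its own fit. Plot the answers against water δ¹⁸O, even the well-constrained nitrate combination, two-thirds of the oxidation effect plus one-third of the water incorporation effect. If the plots are flat, you may pool. If a slope persists, report it as model uncertainty.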